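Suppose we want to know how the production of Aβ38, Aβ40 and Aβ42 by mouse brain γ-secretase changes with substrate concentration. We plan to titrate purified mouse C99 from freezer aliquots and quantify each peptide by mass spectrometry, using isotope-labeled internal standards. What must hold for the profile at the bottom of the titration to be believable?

Use newly purified C99, or first test your aliquots at the lowest concentration. Frozen human C99 reportedly gives erratic low-substrate AlphaScreen signals despite high saturating activity, although mass spectrometry may be unaffected.

A reaction containing product at concentration P, diluted d-fold, should read P/d within the linear range. Therefore, reading × d should be constant, and identical reactions should agree. Saturated reactions and synthetic peptides establish neither property for low-substrate samples.

Measure triplicates at three twofold dilutions, adding internal standard after diluting. Keep the aliquots provisionally if both properties hold, and otherwise profile with fresh C99.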